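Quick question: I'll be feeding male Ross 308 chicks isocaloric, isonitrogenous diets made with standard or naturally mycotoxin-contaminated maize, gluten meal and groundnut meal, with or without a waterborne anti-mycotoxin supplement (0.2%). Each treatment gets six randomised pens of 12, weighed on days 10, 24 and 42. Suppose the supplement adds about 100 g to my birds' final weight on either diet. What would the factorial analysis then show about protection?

Think of what a chick in each supplemented pen encounters. Both drink the product throughout the day, but only one also takes in a substantial toxin dose with every meal. If the product works by intercepting toxin or limiting its damage, that bird has more to gain. Equal gains suggest something both birds experience, such as better appetite, digestion or water quality.

Your contaminated-diet bird might also be eating slightly poorer feed, because mould consumes nutrients. Matching energy and nitrogen limits that difference, and whatever remains is shared by supplemented and unsupplemented birds on that diet. It could affect how much of a diet effect you attribute to toxins, but is unlikely to produce equal supplement responses.

Your standard-diet bird probably meets some background mycotoxin too. For protection to explain its gain, though, that background would have to cost it about 100 g, roughly 3 per cent of final weight, with no additional rescue at the higher exposure. That is unlikely if feed assays confirm low control levels.

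Your analysis would therefore show a supplement main effect of about 100 g, significant if pen variation is small enough, and a diet-by-supplement interaction near zero. That supports a general growth benefit and gives no evidence of specific protection, because any contamination penalty is just as large with the supplement as without it. This holds even if supplemented birds on contaminated feed catch up with unsupplemented controls. Report the interaction with its confidence interval, since six pens per treatment could miss modest protection, and check the diet effect: if contamination did not depress weight, there was no weight loss to protect against.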